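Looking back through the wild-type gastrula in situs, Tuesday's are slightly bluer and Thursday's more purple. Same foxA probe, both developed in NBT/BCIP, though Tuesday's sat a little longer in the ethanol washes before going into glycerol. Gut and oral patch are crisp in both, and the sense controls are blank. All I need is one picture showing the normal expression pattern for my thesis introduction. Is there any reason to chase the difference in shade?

No, there's nothing to chase. Ethanol shifts the NBT/BCIP product from purple towards blue, so Tuesday's longer washes readily explain the shade. The same crisp pattern in both batches, with blank sense controls, is what matters.

Pick the embryo whose orientation best shows the gut and oral patch together, white balance on the empty background and add a scale bar. If you ever need a matching panel, just keep the ethanol times the same.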